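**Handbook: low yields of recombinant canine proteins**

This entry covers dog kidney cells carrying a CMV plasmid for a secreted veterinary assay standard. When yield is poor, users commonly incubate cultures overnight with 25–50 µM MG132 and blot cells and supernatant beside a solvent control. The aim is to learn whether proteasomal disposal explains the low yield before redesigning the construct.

1. Try 1–10 µM for 2–8 hours first, confirming polyubiquitin buildup and viability. Longer, stronger dosing can cut even CMV-driven mRNA, reducing protein severalfold in cells and supernatant.
2. Quantify the transcript alongside every blot as 2^(−ΔΔCt), using stable references. Evidence for this effect is sparse, so check locally.
3. Include DNase and controls without reverse transcriptase, because plasmid DNA also amplifies.
4. If transcript and protein both decrease, run a short chase before redesigning anything, because reduced synthesis can conceal blocked degradation.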